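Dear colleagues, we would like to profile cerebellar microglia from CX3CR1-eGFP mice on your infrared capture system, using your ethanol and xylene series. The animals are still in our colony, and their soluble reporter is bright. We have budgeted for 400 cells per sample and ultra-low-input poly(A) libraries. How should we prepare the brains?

Most people worry first about having enough material, but 400 cells is sufficient for the libraries you have chosen.

The more important point is that you must read a signal after harsh processing. People tend to design around its expected disappearance, although enough often remains to measure. Drugs in pigmented rat eyes, for example, can largely stay in place through a brief formalin bath, for unknown reasons, so avoiding the bath can mean needlessly difficult dissections.

For you, the tempting precaution is fixing the eGFP in place, which would reduce the amount and quality of your RNA. You can omit it. Simple freezing usually gives weak fluorescence, but sucrose preservation keeps bright, unfixed cells visible through our solvents, with RNA integrity numbers above 8 within reach.

Please perfuse with 20 ml of PBS, then 20 ml of 20% sucrose in PBS. Keep each brain overnight in refrigerated 30% sucrose, freeze it in isopentane at −40 °C, and store it at −80 °C. Send one ahead, and we will check its fluorescence after drying and its RNA after capture.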